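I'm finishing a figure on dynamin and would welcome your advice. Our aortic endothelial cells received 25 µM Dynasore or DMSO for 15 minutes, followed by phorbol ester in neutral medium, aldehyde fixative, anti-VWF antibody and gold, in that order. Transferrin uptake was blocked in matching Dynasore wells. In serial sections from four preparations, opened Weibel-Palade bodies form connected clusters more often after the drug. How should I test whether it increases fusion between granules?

The fixative went on before the antibody, which settles the main concern. Anti-VWF antibody present during secretion traps cargo and can greatly increase cumulative fusion alongside a treatment that slows release. Applied to fixed cells, it only marks granules that had already opened.

Go ahead with Dynasore versus DMSO. In each preparation, score the fraction of fused granules clearly touching another granule, then run a paired comparison across preparations. Treating contact as a proxy for fusion, you can report an increase as a drug effect, consistent with impaired membrane retrieval.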